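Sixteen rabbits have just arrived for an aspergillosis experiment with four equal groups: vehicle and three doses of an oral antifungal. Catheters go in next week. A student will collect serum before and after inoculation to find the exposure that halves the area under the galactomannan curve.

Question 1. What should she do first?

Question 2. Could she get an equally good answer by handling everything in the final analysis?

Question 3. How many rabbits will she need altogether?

Answer 1. She should assay serum now and read the results before surgery, because uninfected rabbits can have persistently high galactomannan. She should prespecify a cutoff, starting from an index of 0.5 and checking it against her uninfected animals, then replace any rabbit that stays positive on a fresh sample. A repeat test within a day before inoculation must be read before randomization. Later samples can be frozen and assayed blind.

Answer 2. Not if any rabbits are affected. One that starts high and stays high looks like a treatment failure, so keeping it understates efficacy. Subtracting its baseline cannot restore a change masked by a nearly saturated assay. Excluding it is correct but expensive: if each rabbit had a one-in-three chance of being affected, a group of four would have a 41% chance of keeping two or fewer.

Answer 3. She should expect to screen 16/(1 − p), where p is the fraction rejected, or 24 if p is a third. Little evidence supports any particular rate, and her colony may be unaffected, so these first sixteen should guide her order.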